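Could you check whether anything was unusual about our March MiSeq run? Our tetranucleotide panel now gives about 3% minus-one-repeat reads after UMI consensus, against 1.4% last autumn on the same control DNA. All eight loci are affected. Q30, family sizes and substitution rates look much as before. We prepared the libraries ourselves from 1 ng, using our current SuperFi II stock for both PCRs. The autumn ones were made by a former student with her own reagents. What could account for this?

My best bet is the polymerase in your UMI tagging PCR. Slippage during the first copying step is inherited by the whole family, so it survives consensus without affecting Q30 or substitutions. Fidelity doesn't predict slippage: SuperFi II can stutter about twice as much as Phusion Hot Start II, although both proofread and carry a DNA-binding domain. The gap may vary with panel and lot. Check the student's notebook for her enzyme, lot and buffer.

Next I'd suspect extra tagging cycles or leftover UMI primers, which can give slipped copies fresh barcodes. Keep tagging to your protocol's minimum, usually two to four cycles, and remove primers thoroughly before the second PCR.

I can't inspect the run from here, but your metrics make the MiSeq unlikely. Tag the control separately with your enzyme and hers (Phusion Hot Start II if unrecorded), keeping the second PCR unchanged, since its enzyme matters less. Sequence them together, alongside an autumn library if one survives. If that still gives 1.4%, the sequencer is cleared, and you can adopt whichever preparation matches it.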